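For at least one small, acidic, non-glycosylated protein (about 20 kDa, predicted pI near 4), purified and run intact on a boronate column at pH 8.6, the bound peak depends on the buffer. Unstressed material with little or no glycation gives a large bound peak in 250 mM ammonium acetate, but only a few percent binds at 100 mM. Adding 50 mM MgCl2 also enlarges the peak. The usual approach is to use 250 mM buffer, often with magnesium, and count everything bound as glycated. Here the extra material is likely unglycated protein held nonspecifically, so that approach likely overstates glycation.

In 100 mM ammonium acetate alone, heat-stressed, partly glycated samples also bind less than at high salt. They remain well above the unstressed control, however, and only a minor amount of glycated protein escapes in the flow-through.

1. For a similar protein, start with 100 mM ammonium acetate at pH 8.6 without MgCl2, and include an unstressed control. Do not go below 100 mM, because separations stop being repeatable.
2. Elute with 400 mM sorbitol in the same buffer. Less sorbitol gives a smaller bound peak, likely because glycated protein stays on the column. Complete recovery at 400 mM is unproven. A workable wash afterwards is 100 mM acetic acid.
3. Treat the bound area as an estimate of glycation, since some unglycated material, such as a stress-induced −18 Da variant of this protein, still binds at 100 mM. If you need to know what each fraction contains, intact mass spectrometry is a workable way to tell such variants from glycated forms (+162 Da).
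4. Check the buffer choice by running your control and a stressed sample in duplicate at 100 and 250 mM. If 100 mM brings control binding down to a few percent while the stressed sample stays clearly and repeatably higher, keep it. If the control stays high or that gap is lost, check the bound and flow-through fractions by intact mass spectrometry for real glycation or glycans before choosing a buffer.

The salt effect and these concentrations are unproven for other proteins and columns. Elsewhere, added salts or Tris reportedly reduce nonspecific binding, so run the comparison before changing a method for antibodies or other less acidic proteins. If your control already binds little at 250 mM, keep that buffer. For a small, acidic, non-glycosylated protein whose unstressed control binds heavily, drop to 100 mM and omit magnesium before reporting that peak as glycation.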